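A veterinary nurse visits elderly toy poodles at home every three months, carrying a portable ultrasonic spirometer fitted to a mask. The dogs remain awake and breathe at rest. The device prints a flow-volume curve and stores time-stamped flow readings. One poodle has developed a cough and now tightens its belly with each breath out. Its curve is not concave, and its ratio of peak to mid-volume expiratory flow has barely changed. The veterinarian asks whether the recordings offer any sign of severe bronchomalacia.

Question 1. Why is the unchanged printout insufficient reassurance?

Answer. A dog with severe bronchomalacia can release most of its breath in a burst and then spend most of expiration letting out the remainder. The halfway point in volume falls within the burst, so the ratio can stay normal. The lingering tail carries so little air that it occupies only a sliver of the printed curve. This follows from using volume as the axis, whichever sensor measured the flow. The stored readings must be examined against time.

Question 2. What should the nurse calculate for each visit?

Answer. She should verify zero flow, since drift adds up over a long tail, and choose five to ten steady breaths. Each expiration ends at the next sustained inspiration, regardless of brief noisy zero crossings. Its duration is Te.

On a flow-time plot, she draws a line at 25% of peak expiratory flow. The time from the fall below that line after the peak to the end of expiration, divided by Te, is the low-flow fraction.

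She then plots the volume yet to be exhaled, V(t), against time, looks for an exponential-looking decline, and calculates 100 × ∫V(t)dt/(tidal volume × Te) over expiration. Even emptying gives 50%, and early emptying gives less.

Finally, she divides peak expiratory by peak inspiratory flow, where a rise is supportive, and reports the median of each index.

Question 3. How should the veterinarian interpret the results?

Answer. A fraction above 0.14 or an area of 31% or less raises suspicion, provided the tail repeats and is not a mask leak or resting pause. Borderline or conflicting values call for inspection of the traces. The printed curve remains a secondary check for scooping, which bronchitis can cause. The cutoffs rest on limited evidence and need validation against blinded bronchoscopy with this device. Their accuracy for mild disease or for separating causes of cough is unknown, and normal values do not clear the poodle.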